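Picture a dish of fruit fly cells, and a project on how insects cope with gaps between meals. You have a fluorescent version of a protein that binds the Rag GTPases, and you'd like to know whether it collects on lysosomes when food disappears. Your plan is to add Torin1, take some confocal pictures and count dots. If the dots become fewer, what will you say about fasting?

You can't say anything about fasting yet, because those cells still have their food. Both Torin1 and starvation turn down TOR, but they can send a protein in opposite directions. In cultured human cells, starvation brings the AP-5/SPG11/SPG15 complex to lysosomes, and Torin1 or rapamycin drives it away. Starvation also releases mTOR from the lysosome, while the drugs leave it sitting there.

You have a different Rag partner in a different animal, so assume neither agreement nor opposition. Set out fed, starved and drug-treated dishes on the same day. An hour, with 250 nM Torin1 for the drug dish, is the first thing to try, using a temperature and a nutrient-free saline that suit fly cells. Stain for TOR with your protein, and mark lysosomes in parallel. Then count dots at one threshold, in at least twenty cells per condition, over three replicates.

Agreement would let you use the drug for this readout later. For this project, put out all three dishes and write your sentence about fasting from the starved dish compared with the fed one.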